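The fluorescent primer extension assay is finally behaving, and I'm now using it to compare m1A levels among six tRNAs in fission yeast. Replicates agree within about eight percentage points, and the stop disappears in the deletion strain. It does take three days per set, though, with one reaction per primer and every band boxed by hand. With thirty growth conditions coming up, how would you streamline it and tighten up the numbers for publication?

I'd multiplex the primers and automate the quantification, but calibrate before ranking the six tRNAs. RT bypasses m1A at site-specific rates, even with similar flanking sequence, so a reproducibly weaker stop need not mean less methylation.

Purify each tRNA once from your wild-type reference with biotinylated probes and measure m1A per molecule by nucleoside LC-MS with an isotope-labelled standard. For tRNAs with one m1A, background-corrected stop fraction divided by occupancy gives that site's detection efficiency under your protocol.

1. Try two pools of three primers, using different dyes or lengths so that stop and readthrough products all resolve. Compare each pool with single reactions once, including the deletion strain.

2. Work in plates with master mixes, one RT lot and fixed RNA input, dNTP concentration and incubation time, since readthrough depends on reaction conditions.

3. Use capillary fragment analysis if a facility supports your dyes. Thirty conditions in biological triplicate with two pools makes 180 reactions, or two plates with controls. Otherwise, keep the gels and apply a saved lane template with one background rule.

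4. Calculate stop divided by stop plus all longer products, excluding free primer and rejecting saturated signals.

5. Put deletion RNA and aliquots of one wild-type reference on every plate or gel, and randomise conditions across runs. Harvest at matched densities unless growth phase is the variable.

Before scaling up, run 0, 25, 50, 75 and 100% wild-type RNA mixed with deletion RNA, in triplicate. That checks linearity and shows how much of your eight-point spread is technical. If little is, extra cultures will help more than optimisation.

For publication, show individual replicates and report percent RT stop. Without calibration, treat it as a lower bound and compare each tRNA only with itself across conditions.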